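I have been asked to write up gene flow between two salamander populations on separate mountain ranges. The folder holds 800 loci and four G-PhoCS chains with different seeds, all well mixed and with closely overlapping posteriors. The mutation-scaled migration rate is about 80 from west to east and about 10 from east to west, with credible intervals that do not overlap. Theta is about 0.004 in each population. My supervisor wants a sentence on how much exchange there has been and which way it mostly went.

Can I give a direction? The case to worry about is gene flow above roughly one effective migrant per generation. Populations then approach panmixia, which is probably why repeated G-PhoCS runs can disagree about both the amount and the main recipient.

A rate of 80 sounds large, but it is scaled by mutation, so I need to convert it. Nm equals M times the recipient's theta, divided by four. Eastward, that is 80 × 0.004 / 4 = 0.08. Westward, it is 10 × 0.004 / 4 = 0.01.

Even the larger value amounts to one migrant every twelve or thirteen generations. The threshold is only approximate, but these salamanders are more than tenfold below it, and the four chains already agree. I have no reason to withhold the direction or to set up extra simulations for that problem.

I will read the posteriors in the ordinary way and tabulate each chain's estimates with their credible intervals. My sentence will say that, under the fitted model, gene flow was low and mainly from west to east.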